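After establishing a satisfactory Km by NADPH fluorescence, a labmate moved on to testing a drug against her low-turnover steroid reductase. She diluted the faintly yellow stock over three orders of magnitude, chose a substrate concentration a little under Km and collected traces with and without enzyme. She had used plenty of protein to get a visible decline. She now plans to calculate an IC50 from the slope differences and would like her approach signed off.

I would ask for a product measurement before accepting an IC50. A yellow drug may dim NADPH fluorescence just as inhibition and limited substrate shrink an already weak slope. Blanks can then decay faster than complete reactions, a condition the Km experiment never tested. Subtracted activities may scatter from negative values to well over 100%.

Dose-specific NADPH calibration only multiplies a negative rate by a positive number. Extra protein helps little once its concentration approaches the IC50. Product, however, accumulates from essentially zero, so she should proceed as follows.

1. Establish that the substrate yields a single product, and run a time course to find how long it forms linearly.
2. Prepare the drug series in triplicate with enzyme and NADPH, alongside solvent-matched controls and drug-containing blanks without enzyme.
3. Prewarm, start with substrate slightly below Km, and stop each reaction with cold acetonitrile after an identical interval in the linear range. Samples can wait at −20 °C.
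4. Add an internal standard, pellet the protein, dilute the supernatant with buffer and extract into tert-butyl methyl ether.
5. Evaporate the solvent and derivatise in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.
6. Resolve product from substrate by GC-MS on a nonpolar column. Convert product/internal-standard area ratios to concentrations using authentic standards and 1/x weighting. The quantification limit is a signal-to-noise ratio of 10.
7. Check that the blanks are free of product. Divide concentration by time, and express each rate as a percentage of the uninhibited rate.
8. Fit activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor. For any Ki, name the readout that supplied Km.

This advice rests on one enzyme, substrate and inhibitor. Fluorescence could still serve if her inhibited slopes clearly exceed their blanks, and she can verify it by taking both measurements from the same wells.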